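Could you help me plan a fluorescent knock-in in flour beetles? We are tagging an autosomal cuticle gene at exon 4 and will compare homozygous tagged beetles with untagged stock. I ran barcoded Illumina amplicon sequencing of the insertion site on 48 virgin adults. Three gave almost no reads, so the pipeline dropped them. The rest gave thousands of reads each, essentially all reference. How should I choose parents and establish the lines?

Count copies of exon 4 before choosing anyone. Amplicon sequencing reads only chromosomes that carry both primer sites. A beetle with a deletion on one chromosome gives pure reference reads at any depth, and your three dropped samples could be homozygotes.

1. Recover those three and test them with the other candidates of both sexes. Amplify exon 4, a neighboring exon and an unlinked control. If everything fails, extract fresh DNA. If the target repeatedly fails while the control works, suspect a deletion.

2. Map any suspected gap with amplicons along the gene. Confirm it by sequencing cDNA between retained flanking exons, and keep affected beetles separately as references.

3. Estimate how many candidates you may lose. If all three are homozygotes and mating is random, q = √(3/48) = 0.25. Carriers would then occur at 2q(1−q), a little over a third of the stock. Even if all three were technical failures, carriers could still be present.

4. Test every intended parent, including those for the untagged line. This is the decisive step. Run digital PCR for exon 4 against a single-copy autosomal reference, keeping beetles near 1 and excluding those near 0.5. Alternatively, cross candidates to a confirmed deletion homozygote and genotype eight offspring. Any offspring lacking the exon exposes a carrier, and the chance of missing one is 0.5⁸, about 0.4%, provided the genotypes survive equally.

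5. Mate cleared beetles in single pairs. Recheck copy number and cuticle appearance in their offspring before combining families.

6. After editing, require two copies of the tagged locus, and the tag in both parents, before calling a beetle homozygous. A tag opposite a deletion also gives no untagged reads.

Your data do not yet establish a deletion. If you confirm one, breed known carriers to check that your assay separates one copy from two.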